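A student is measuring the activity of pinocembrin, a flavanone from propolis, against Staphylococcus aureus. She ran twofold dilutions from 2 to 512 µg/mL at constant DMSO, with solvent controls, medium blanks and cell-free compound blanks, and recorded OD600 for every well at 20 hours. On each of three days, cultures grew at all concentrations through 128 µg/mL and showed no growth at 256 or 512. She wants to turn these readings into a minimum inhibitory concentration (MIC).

The calculation follows from what the reader detects. A test well's optical density, T, includes contributions from bacteria, medium, and any color or precipitate from the compound.

1. Isolate the bacterial signal. The matching compound blank, B, contains everything except cells, so growth is T − B.
2. Establish uninhibited growth. Subtracting the medium blank, M, from the solvent control, S, gives S − M.
3. Divide to find the fraction of growth remaining. Percent inhibition at each concentration is then 100 × [1 − (T − B)/(S − M)]. A well without growth should score close to 100.
4. Ask whether one boundary separates growth from no growth. This can fail with some flavonols, which inhibit S. aureus in a narrow band and allow growth again at two to four times the MIC. A high dose tested alone can then hide activity below it and cannot support "MIC > X." Other compounds need high doses or kill without regrowth, which is why a screen should cover about 8–512 µg/mL in twofold steps, with every well read.
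5. Compare that possibility with the data. This student has already read the whole range. Every well through 128 µg/mL grew, and both higher wells stayed free of growth. There is one boundary, with no skipped dilution and no return of growth. The ordinary reading applies.
6. Take the lowest concentration that reproducibly prevents growth. That is 256 µg/mL on all three days. Since the lowest well grew, the series needs no downward extension, and there is no reversal to investigate with growth curves.

She should report "MIC = 256 µg/mL at 20 hours," naming the strain and medium. Flavonoid results vary among laboratories, and evidence for reversal is narrow, so anyone using another strain should check it with their own series. Her measurement is complete.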